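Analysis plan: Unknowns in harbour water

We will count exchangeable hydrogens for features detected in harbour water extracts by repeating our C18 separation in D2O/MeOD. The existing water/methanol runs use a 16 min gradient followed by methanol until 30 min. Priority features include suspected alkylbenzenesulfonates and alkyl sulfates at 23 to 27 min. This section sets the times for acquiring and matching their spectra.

Each pair of peaks arises from separations in different solvents, so retention may differ. Long-tailed surfactants with polar heads can leave the methanol hold up to about 10 min sooner in D2O/MeOD, escaping windows centred on their normal times. We will acquire and match all hold features across 14 to 30 min, searching first for sharpened peaks at 16 to 19 min. Mass, fragments and homologue trends will confirm partners. Because evidence across columns is limited, we will narrow these windows only after running late surfactant standards in both eluents.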